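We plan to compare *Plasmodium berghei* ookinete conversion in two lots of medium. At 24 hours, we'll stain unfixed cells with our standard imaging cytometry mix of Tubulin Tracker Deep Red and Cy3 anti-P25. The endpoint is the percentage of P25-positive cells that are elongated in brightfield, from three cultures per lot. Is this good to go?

An internal stain on intact cells makes me pause, because poorly accessible contents tend to be under-reported. That is possibly why acid extraction misses so many peptides in thick-walled *Staphylococcus aureus*.

Here, ookinetes can shut out Tubulin Tracker and seem to lack microtubules. Labs get differing results, so anyone measuring those should check staining with and without 250 µg/mL lysophosphatidylcholine for 2 minutes and a wash, which reveals them in some cells.

To bias conversion, though, tubulin signal would have to decide which cells you count or how you classify them. It does neither. P25 is on the surface, and shape comes from brightfield, so an ookinete counts equally whether or not the dye enters. Go ahead: disperse clumps, stain for 45 minutes, filter, and score by P25 and shape.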